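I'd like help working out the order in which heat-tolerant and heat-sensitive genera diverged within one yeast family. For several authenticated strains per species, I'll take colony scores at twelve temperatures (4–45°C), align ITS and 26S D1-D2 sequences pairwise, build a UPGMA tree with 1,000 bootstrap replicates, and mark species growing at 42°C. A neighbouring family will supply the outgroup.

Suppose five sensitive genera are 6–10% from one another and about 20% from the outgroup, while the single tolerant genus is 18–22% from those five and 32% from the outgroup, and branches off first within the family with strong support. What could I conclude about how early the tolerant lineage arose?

I'll follow the signal from the cultures to the tree. Authenticated strains and twelve temperatures should identify tolerance well, although they describe only living yeasts. Sequencing then leaves the tolerance genes behind and keeps ribosomal differences. Alignment can misplace some of those, especially in ITS, and repeated substitutions hide others, but saturation mainly shortens long distances, so it wouldn't explain the tolerant genus's excess.

Next, the differences become percentages, which merge elapsed time with evolutionary rate. UPGMA turns these into branching order by assuming that rates are equal. Can I check that? Every family member has had the same time to diverge from the outgroup, so all should be about equally far from it. Yet the tolerant genus is 32% away and the others are 20% away. Its sequences have apparently evolved much faster.

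Is that enough to change the order? Taking 20% as the tolerant-to-sensitive distance, I get a rough tolerant branch length of (20 + 32 − 20)/2 = 16%, leaving only 4% from their common ancestor to a sensitive genus. The sensitive genera, at 6–10% apart, have their own splits about 3–5% back. The tolerant lineage therefore attaches at about the same depth as those splits and could easily be nested among them. UPGMA would push it outside regardless, and bootstrapping would repeat that bias with strong support.

I couldn't conclude that the tolerant lineage arose early. The likeliest reading is a lineage evolving roughly four times faster that split off at about the same time as the others, with its exact position unresolved. I'd make a multiple alignment, trim ambiguous ITS regions and use maximum likelihood without a strict clock, adding several close outgroups and ideally protein-coding genes. Even a confirmed first split wouldn't date heat tolerance itself, which could have evolved anywhere along that branch.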